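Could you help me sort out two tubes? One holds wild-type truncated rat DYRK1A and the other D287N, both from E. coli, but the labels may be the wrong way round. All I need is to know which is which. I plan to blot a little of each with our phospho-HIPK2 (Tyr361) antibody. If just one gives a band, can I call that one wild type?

Yes, your plan is sufficient. Extra care is needed when the band is meant to identify Tyr321, because this antibody also recognises bacterially produced Y321F, and a D287N lane cannot show that. Naming the residue would mean running Y321F too.

You are only distinguishing an autophosphorylated protein from a dead one, and any detected tyrosine does that. Load equal amounts in adjacent lanes, confirm the loading with a protein stain, and probe. Note the band as tyrosine autophosphorylation, then relabel the positive tube wild type and the other D287N.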